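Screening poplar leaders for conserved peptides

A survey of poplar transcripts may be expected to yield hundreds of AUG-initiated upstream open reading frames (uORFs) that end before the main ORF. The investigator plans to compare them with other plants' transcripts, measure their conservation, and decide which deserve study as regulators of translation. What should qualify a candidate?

Conservation is insufficient, since misannotated pieces of the main protein are conserved too. Rejecting everything fused to that protein in distant species overcorrects, because one authentic regulatory family appears fused in about a quarter of its records. Filtering by proportion retains known regulators, although it has no demonstrated advantage over other filters.

1. Search green-plant RefSeq transcripts with the uORF by tBLASTx, accepting E-values up to 2000. Retain those whose largest ORF matches the main ORF in frame at E < 0.1.
2. Score matches inside that ORF, in any frame, as fused, and others as separate.
3. With at least ten transcripts, compute fused / (fused + separate). Set aside values of 0.3 or more.
4. Require peptide conservation in at least three orders. Using one sequence per flowering-plant order, require median pairwise Ka/Ks below 0.5 and significantly below a simulated null (q < 0.05).
5. Examine protein records and splice variants, since apparent fragments can survive these steps.

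Accept passing candidates whose fusions are absent or confined to a few species. Carry widely fused or borderline ones forward as unresolved.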